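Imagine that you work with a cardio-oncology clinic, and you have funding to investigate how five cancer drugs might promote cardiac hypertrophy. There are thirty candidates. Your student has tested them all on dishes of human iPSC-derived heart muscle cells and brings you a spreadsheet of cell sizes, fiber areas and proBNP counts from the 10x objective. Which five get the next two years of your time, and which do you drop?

These cells can raise their hypertrophy-associated transcripts two- to fivefold and look no different under that objective, even with a proBNP stain. So the bottom of your spreadsheet may contain the very drugs you want. In fact, sort by fiber area and endothelin-1, our classic stimulus, could land below vehicle. Its fibers can get brighter while their detected area shrinks.

What do you do? You extract RNA after a day's treatment, for all thirty drugs, and run qPCR for NPPA and NPPB. If you test only the photogenic ones, you never get the missed ones back. Bring along vehicle, endothelin-1 and something gentler, such as 10 nanomolar bryostatin-1. Normalize to two reference genes, repeat over independent differentiations, and choose from those fold changes.

You may write "inactive" only when both controls worked and both confidence intervals lie wholly beneath the threshold your vehicle noise supports.

I have two cautions. Our knowledge comes from one line, so see whether your own microscope catches the gentler control. And whether your chosen drugs actually enlarge cells remains a separate question.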